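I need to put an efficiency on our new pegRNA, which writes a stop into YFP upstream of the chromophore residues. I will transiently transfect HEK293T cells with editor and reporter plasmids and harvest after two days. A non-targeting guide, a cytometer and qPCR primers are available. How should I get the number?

A glowing truncated product is no worry, since it would lack the chromophore.

But the handy control removes an agent's attendance together with its chemistry, and anything caused by attendance would then pass for chemistry. I remember that the truncated ligase HUWE1 can make ubiquitin chains with a carrier protein unable to carry ubiquitin, so leaving the carrier out makes it seem active.

For me, attendance means nickase at YFP, and dimming would probably exaggerate editing. A nickase aimed at a reporter can cut protein output without an edit or any fall in mRNA, so those primers won't rescue me.

I'll run three matched groups: editor with non-targeting guide, editor with pegRNA, and H840A nickase without reverse transcriptase with that pegRNA. The first and third will give the fluorescence background. My efficiency will come from deep sequencing at 48 hours, as exact edits over all aligned reads.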